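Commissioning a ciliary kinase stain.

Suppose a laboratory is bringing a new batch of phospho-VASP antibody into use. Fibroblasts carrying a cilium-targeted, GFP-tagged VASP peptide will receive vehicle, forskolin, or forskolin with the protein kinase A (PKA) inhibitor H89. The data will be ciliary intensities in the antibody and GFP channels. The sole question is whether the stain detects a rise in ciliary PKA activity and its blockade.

The reporter is sufficient for this purpose. A second readout matters when suppression is used to judge Smoothened mutants, since one can lower the signal without inducing Gli1. Findings on that vary between laboratories and need checking locally in such work. Here, nothing is being inferred about Smoothened or transcription.

Segment cilia on GFP, subtract the surrounding background in each channel, and divide phospho-VASP by GFP. Compare the three treatments. If forskolin raises the ratio and H89 blocks the rise, put the antibody into use without a Gli1 assay.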